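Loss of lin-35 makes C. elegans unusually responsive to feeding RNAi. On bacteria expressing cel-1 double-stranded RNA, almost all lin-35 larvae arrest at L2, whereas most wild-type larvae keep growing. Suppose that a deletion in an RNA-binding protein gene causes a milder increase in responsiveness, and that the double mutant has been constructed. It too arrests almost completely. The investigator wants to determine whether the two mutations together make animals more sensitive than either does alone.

Keep the pilot mixtures between half and full strength, using 100%, 85%, 75%, 67% and 50% cel-1 culture in density-matched empty-vector culture. Arrest probably requires a threshold of knockdown that lin-35 animals only just reach. Replacing a third of the culture can abolish nearly all arrest, so a conventional twofold series may miss the transition in its first step.

Titrate on lin-35 and take the strongest mixture giving roughly 5–20% arrest. Two parts RNAi to one part vector is the first candidate. A baseline near the floor is sufficient for detecting enhancement. This ratio has little independent support, so verify it locally, filling in any abrupt gap and going below 50% only if arrest stays high.

Score the double and both singles on one plate batch, with vector-only controls. Avoid high temperatures, which can arrest lin-35 larvae without RNAi. Readjust the dose if all strains lie at either extreme, and confirm with a weak clone such as myo-2. Enhancement beyond both singles supports separate pathways only if both alleles are null.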